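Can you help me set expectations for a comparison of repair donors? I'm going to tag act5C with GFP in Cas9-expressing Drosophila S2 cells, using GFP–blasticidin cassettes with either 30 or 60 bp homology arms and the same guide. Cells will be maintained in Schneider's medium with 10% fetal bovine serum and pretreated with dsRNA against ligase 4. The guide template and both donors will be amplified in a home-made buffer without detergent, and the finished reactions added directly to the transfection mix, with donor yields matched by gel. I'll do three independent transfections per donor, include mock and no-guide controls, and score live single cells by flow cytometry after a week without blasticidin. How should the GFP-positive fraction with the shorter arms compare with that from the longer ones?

Let's imagine we get a misleading comparison despite clean mock and no-guide wells. Those controls measure background, but can't tell us whether both donors were delivered equally, so we work back to the unpurified PCR mixtures. Could their salts, primers, nucleotides and polymerase spoil transfection? A few microlitres are diluted substantially, and the ingredient most likely to disrupt lipid complexes, detergent, has been left out of the buffer. Traces from the enzyme stock should be small. Leftover primers compete for reagent, but both reactions contain them, and the longer primers are unlikely to add enough material to reverse the comparison. With matched yields and similar volumes, we expect at most a modest, largely shared loss.

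Next, could green cells arise without homologous repair? End joining could capture either donor at the cut, and the no-guide control would miss that. However, fluorescence would require the right orientation and reading frame, and ligase 4 depletion suppresses the main route. Residual capture might narrow the difference, but is unlikely to dominate it.

That leaves arm length. Resected chromosome ends must find and pair stably with the donor. S2 cells can use very short homology, but 30 bp is near the lower end of the useful range, where a little trimming or an imperfect primer costs proportionally more. Arms of 60 bp give more margin. Because act5C is strongly expressed, tagged cells should be easy to see, and without blasticidin we avoid selection compressing the difference.

We should therefore expect a lower GFP-positive fraction with 30 bp arms, though probably still above the no-guide background. As a rough estimate, the 60 bp donor might give a few percent green cells and the 30 bp donor around half that or less, with the direction more certain than the ratio. We can run the comparison as planned.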